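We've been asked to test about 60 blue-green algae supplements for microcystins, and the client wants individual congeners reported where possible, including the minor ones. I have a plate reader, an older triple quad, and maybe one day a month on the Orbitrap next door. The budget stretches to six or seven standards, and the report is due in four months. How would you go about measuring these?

I'd quantify on the triple quad and use the Orbitrap to find minor congeners.

1. Buy MC-LR, LA, RR, YR, LY, LF and [D-Asp3]MC-LR. LR and LA usually dominate in Aphanizomenon products.
2. Extract 0.2 g twice with 5 mL of 75% methanol, dilute below 15% methanol and clean up by polymeric SPE.
3. Run C18 with water/acetonitrile and 0.1% formic acid, using two transitions each and matrix-matched calibration. Check recoveries for each product type, aiming to quantify well below Oregon's 1 µg/g limit.
4. For [D-Asp3]MC-LR, validate 981.5 to 539.3, with 375.2 as qualifier, since co-eluting isomers lacking an Adda methyl can inflate 135.1 and 213.1. If only 135.1 is sensitive enough, report summed isomers.
5. Book the Orbitrap in months two and three for positives and pooled negatives, looking for the m/z 135.080 fragment.
6. Add those finds to your method, reporting them as tentative and semi-quantitative against the closest standard.

If funds allow, an Adda ELISA will flag samples containing congeners you've missed. Keep month four for reruns and writing.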